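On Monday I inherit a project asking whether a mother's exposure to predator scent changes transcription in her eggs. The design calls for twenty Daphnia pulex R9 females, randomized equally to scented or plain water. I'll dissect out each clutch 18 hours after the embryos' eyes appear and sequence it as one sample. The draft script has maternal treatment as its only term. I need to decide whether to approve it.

The script assumes that clutches of the same age are comparable apart from treatment and ordinary noise. I know of one place where that fails in R9. Around 42 hours after the eyes appear, when juveniles are nearing the end of their first instar, broods break into two expression camps. Those camps differ more than scented and unscented broods do, so a chance excess of one camp in a treatment can read as a response.

My samples will be embryos at 18 hours, and R9 doesn't break into those camps at that age. I don't need to know what drives the later division to rely on that, since this is the same clone.

That leaves me no reason to add a molt covariate or to analyze a subset of clutches. Either would cost power and could take away part of the maternal effect I'm trying to measure.

Each mother supplies one independent replicate, giving me ten per side. I'll approve `~ treatment`, use all twenty clutches, and apply our customary false discovery cutoff.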